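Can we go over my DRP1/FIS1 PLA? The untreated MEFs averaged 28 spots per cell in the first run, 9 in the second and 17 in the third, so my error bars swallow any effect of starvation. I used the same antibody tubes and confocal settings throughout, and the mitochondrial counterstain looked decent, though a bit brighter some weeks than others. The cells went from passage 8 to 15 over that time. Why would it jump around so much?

My best bet is run-to-run variation in the PLA itself, where threefold swings are quite possible. Small differences in fixation, temperature, leftover wash buffer or enzyme handling all change the count. Use fresh PFA for a fixed time, a prewarmed humid chamber and master mixes, and keep the enzymes in a freezer block.

Next is cell state, since DRP1 recruitment responds to density and nutrients. Seed equal numbers and feed at a set time before treatment. Passage is less likely, as the counts don't drift steadily, but keep to a narrow range.

If your counterstain is MitoTracker, its varying brightness could reflect cell state or uneven loading. Red CM-H2XRos at 500 nM can lower green PLA counts, though this is uncertain for other doses, dyes or kits. Check whether the brightest week gave the lowest count, and compare coverslips with and without dye. If it costs spots, count without it and stain parallel coverslips for location, or test a conjugated TOM20 antibody after the PLA the same way.

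To separate assay from culture, fix three independent dye-free cultures, store them in PBS at 4 °C and run the PLA together. If counts converge, it was the assay or dye, and if they still scatter, look at culture and fixation.

Your existing data may be fine if starved and untreated cells were processed together each time, though any dye effect may not cancel, since starvation can alter uptake. Calculate their ratio within each run and use a paired test on the log-transformed run means. A consistent fold change can emerge despite that baseline, though you may need another run or two.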